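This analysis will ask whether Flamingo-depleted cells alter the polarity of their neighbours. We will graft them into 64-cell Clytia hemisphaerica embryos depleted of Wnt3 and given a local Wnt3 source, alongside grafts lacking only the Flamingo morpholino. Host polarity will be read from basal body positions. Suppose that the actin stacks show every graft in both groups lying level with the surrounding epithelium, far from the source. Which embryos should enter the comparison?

The natural first choice is to score every surviving graft, and here that is correct. It misleads when poorly integrated grafts protrude, because these act as aboral poles and redirect host cells without any candidate knockdown. Our grafts all lie flush, and well-integrated grafts do not reorient the host by themselves. They are also clear of the region near the Wnt3 source where Flamingo knockdown fails to reverse aboral neighbours. We will therefore include all survivors and compare host polarity between the groups, treating each embryo as one replicate.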